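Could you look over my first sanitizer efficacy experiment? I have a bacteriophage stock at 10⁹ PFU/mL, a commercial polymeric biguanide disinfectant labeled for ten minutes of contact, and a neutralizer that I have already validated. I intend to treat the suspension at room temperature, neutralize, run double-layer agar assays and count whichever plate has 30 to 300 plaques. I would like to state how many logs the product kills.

The most valuable change is to compare titers across times and dilutions. Polymeric biguanide can bundle phages together while leaving them infectious. A bundle produces one plaque, so your design could mistake bundles of a hundred for two logs of kill. Your validation never tested this, because the disinfectant was quenched before it touched the phage.

**Set up the exposure.** Use at least 10⁷ PFU/mL, a relevant soil such as 1% whey, and several concentrations including the labeled one. Perform three independent trials, each with a water control.

**Follow it over time.** Withdraw samples before treatment and after 2, 10, 20 and 30 minutes. Dilute each 50-fold in neutralizer at once, and standardize mixing and waiting times.

**Keep every dilution.** Continue the tenfold series beyond the first plate you expect to be empty, as bundles may separate. For each, PFU/mL equals plaques × 50 ÷ (mL plated × dilution).

**Look for erratic behavior.** When two consecutive dilutions plated at equal volume share N plaques, expect N/11 on the weaker, with a standard deviation of 0.29√N. Also look for titers that recover over time by more than the water control varies.

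**Report accordingly.** Repeated trouble with either check means inactivation cannot be quantified and aggregation is suspected. Neither averaging nor selecting a plate fixes that. State the highest well-supported titer at ten minutes or later as minimum survival, which can still establish failure to reach four logs. With consistent data, give log₁₀(control titer ÷ treated titer), worded as a PFU reduction because stable bundles remain possible.

**Confirm before saying "kills."** Support for this effect is limited and its size is unknown, so examine treated and untreated phage by electron microscopy. Whole particles in groups suggest aggregation, whereas emptied heads and detached tails demonstrate destruction. Unchanged protein bands prove neither. Finally, try several isolates before endorsing the product, as susceptibility varies widely.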